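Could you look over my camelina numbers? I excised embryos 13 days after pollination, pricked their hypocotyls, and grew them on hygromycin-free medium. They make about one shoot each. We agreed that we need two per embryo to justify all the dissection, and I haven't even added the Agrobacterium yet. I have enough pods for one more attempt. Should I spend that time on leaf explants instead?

Keep the embryos for now, because your sterile result is not a ceiling. Inoculation can more than double shoot formation in pricked camelina embryos, even though it does little to intact ones. The evidence is limited, so use those pods to check your line. Prick at least six dishes of 20 embryos and immediately inoculate half the dishes with your actual strain. After co-cultivation, give them all 150 mg/L Timentin and no hygromycin. At ten weeks, compare shoots per starting embryo, and apply your cutoff to the inoculated dishes.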